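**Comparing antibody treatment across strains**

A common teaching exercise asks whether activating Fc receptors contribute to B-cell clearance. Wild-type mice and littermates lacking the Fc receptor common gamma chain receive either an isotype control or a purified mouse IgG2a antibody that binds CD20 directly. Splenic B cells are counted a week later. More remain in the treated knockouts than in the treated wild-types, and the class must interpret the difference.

When an agent must assemble complexes from the host's IgG, a knockout's different antibody pool can mimic a missing effector, and both strains need the same supplemental IgG. Here the injected antibody itself coats the cells, so its dose and subclass are already identical and the standard comparison applies.

Within each genotype, calculate depletion as 1 − (treated count / mean isotype-control count). Report the difference between genotypes with a confidence interval. Clearly lower depletion in the knockouts supports a contribution from activating Fc receptors under these conditions.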